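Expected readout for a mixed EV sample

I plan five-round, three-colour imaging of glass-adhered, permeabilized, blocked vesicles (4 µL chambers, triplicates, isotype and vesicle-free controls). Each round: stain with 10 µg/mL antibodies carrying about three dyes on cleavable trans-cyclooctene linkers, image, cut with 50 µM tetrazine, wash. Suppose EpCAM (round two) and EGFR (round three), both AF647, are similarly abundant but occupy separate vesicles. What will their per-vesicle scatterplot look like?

Each point represents one immobilized vesicle, with its round-two AF647 intensity on the EpCAM axis and its round-three intensity on the EGFR axis. An EpCAM vesicle lights up in round two, loses its dye on cleavage and binds no EGFR antibody. An EGFR vesicle stays dark until round three.

Because both markers use the same dye, it is worth considering whether leftover EpCAM fluorescence could be read as EGFR. To produce a convincing double-positive population, a substantial fraction of the dye would have to survive cutting and washing, or EpCAM would have to be so much brighter that a small residue rivalled a true EGFR signal.

Neither is likely here. Tetrazines react rapidly with trans-cyclooctenes, and linkers designed for cyclic staining release their dye efficiently. There is also plenty of reagent. Antibody at 10 µg/mL is about 67 nM, or roughly 0.2 µM linker, so 50 µM tetrazine is about a 250-fold excess over the entire staining solution, and far more over the antibody that remains bound. Freed dye is easily flushed from a 4 µL chamber. Since the proteins are similarly abundant and the antibodies similarly labelled, a residue of, say, 5% would give only about a twentieth of a typical EGFR signal. That would nudge the brightest EpCAM points slightly off their axis while leaving the populations well separated.

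The scatterplot will therefore be L-shaped. One arm of EpCAM-positive vesicles will run along the EpCAM axis with EGFR near background, and a similarly populated arm will run along the EGFR axis with EpCAM near background. Differences in copy number will spread the points along each arm, vesicles carrying neither protein will cluster near the origin, and the double-positive quadrant will be nearly empty.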